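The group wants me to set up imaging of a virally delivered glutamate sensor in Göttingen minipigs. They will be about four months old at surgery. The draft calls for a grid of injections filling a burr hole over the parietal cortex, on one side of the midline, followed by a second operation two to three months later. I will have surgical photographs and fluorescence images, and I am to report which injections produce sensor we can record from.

The grid is what I need to change. In young Yucatan minipigs injected over the rostral gyrus, lateral sites end up under bone 1–3.5 months later, while medial ones stay visible. That rests on limited observation, and it is not established for my breed or skull location. Still, if it happens here, I could report a working sensor as a failure, so I need a way to check.

At the first surgery, I will place the injections toward the midline side, avoiding the sagittal sinus and cortical vessels. That is a workable precaution with no known safe margin. I will therefore mark every site on a photograph of the vessels, which will let me find it whether or not it glows.

I also need a window that I can revise and that stops healing dura from sticking to the cortex. I will use a flat, rimless PDMS disk reaching at least 5–10 mm under the dura and glued to it. Tilting the table 30–45 degrees head-up and lowering end-tidal CO2 to 33–35 mmHg will make room. I will add a separate polypropylene ring to reduce ingrowth and ease reopening, without trusting it to keep the sites uncovered. The disk can tear veins that may rebleed later, so I will confirm that bleeding has stopped before closing the skin.

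At the second surgery, I will locate each site from the photograph and note whether it is covered, which will show me what happens in our animals. For a covered site, I will extend the hole, resecure the window and then check fluorescence. For an exposed site with no signal, bone is not the explanation. I will look for an opaque membrane beneath the window, remove any that has formed and fit a new window.

I am replacing the grid with mapped medial sites, and I will report no injection as failed until I have seen its cortex clearly.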